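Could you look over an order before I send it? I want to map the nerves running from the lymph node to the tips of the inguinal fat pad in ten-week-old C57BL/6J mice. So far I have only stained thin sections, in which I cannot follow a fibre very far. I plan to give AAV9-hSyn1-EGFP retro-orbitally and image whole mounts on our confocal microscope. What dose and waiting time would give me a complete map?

Change the promoter before ordering, because that matters most. In this depot, systemic AAV9-hSyn1 can label just a few fibres while missing those positive for tyrosine hydroxylase (TH) or CGRP. Most local nerves contain synapsin 1, but that does not predict how the promoter fragment behaves, and anti-GFP staining will not fill the gaps.

1. Order AAV9-EF1α-EGFP. It reaches both classes, with less non-neuronal signal than CAG, which mostly lights up adipocytes.
2. Inject 1e12 vector genomes per mouse retro-orbitally, give control animals saline to assess autofluorescence, and wait four weeks.
3. Stain whole mounts for GFP, TH and CGRP. The counterstains identify the axons, so the promoter need not be neuronal.
4. Trace segments that lie clear of labelled cells.

This advice rests on limited qualitative evidence, and results vary among labs. Start with a few mice and score the fraction of each stained class carrying GFP in bundles, around vessels and in the parenchyma. Judge coverage before background, and reconsider the promoter or capsid if a class is absent.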